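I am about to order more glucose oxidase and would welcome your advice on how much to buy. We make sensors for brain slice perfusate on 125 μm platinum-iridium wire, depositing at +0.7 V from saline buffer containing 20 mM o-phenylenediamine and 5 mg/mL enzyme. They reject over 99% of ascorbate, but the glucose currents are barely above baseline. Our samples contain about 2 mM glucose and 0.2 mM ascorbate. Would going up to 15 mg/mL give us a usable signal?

Raise the monomer to 300 mM before you buy anything. Active enzyme loading can depend heavily on monomer concentration, and a bath as dilute as yours may give a signal tens of times smaller. Your good ascorbate rejection cannot rule this out, because a nearly empty film seals too. Tripling the enzyme may simply waste it.

Make five wires with your present recipe, five with 300 mM monomer and 5 mg/mL enzyme, and five with 300 mM and 1 mg/mL. The last group may well match the second.

Take each glucose calibration toward saturation and fit J = Jmax/(1 + KM/[glucose]). A higher Jmax suggests that you have captured more working enzyme. Measure the peroxide slope too. The glucose slope should be around 2% of it, and if peroxide itself reads poorly, investigate detection.

Then keep whichever recipe gives the smallest current for 0.2 mM ascorbate relative to 2 mM glucose. Not every laboratory finds that more monomer helps, so see the improvement on your own wires before changing the protocol.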